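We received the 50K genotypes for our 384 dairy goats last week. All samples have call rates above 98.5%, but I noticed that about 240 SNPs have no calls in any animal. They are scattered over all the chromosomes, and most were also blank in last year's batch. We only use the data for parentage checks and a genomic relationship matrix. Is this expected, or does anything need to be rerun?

Yes, this is expected, and nothing needs rerunning. Every array has some assays that fail in manufacture or don't cluster well enough to call, and labs often blank these for all samples. Your 240 are under 0.5% of the chip, are scattered across the genome and mostly failed last year too, which fits that explanation. Call rates above 98.5% show that the DNA and processing were good.

You can go ahead with the usual preparation:

1. Remove SNPs with call rates below 95% in each batch before merging, which also catches those blank in only one year. In PLINK, use `--chr-set 29 --geno 0.05`.

2. Merge on the SNPs that pass in both batches, checking that both exports use the same allele coding and map.

3. For the relationship matrix, keep autosomal SNPs with a minor allele frequency above about 1%. You should still have well over 40,000, which is plenty.

4. For parentage, count opposing homozygotes between each kid and candidate parent. True pairs are usually well below 1% of markers, while unrelated pairs typically show several percent. If a registry requires a fixed SNP panel, check that you still meet its minimum number of called markers.

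Save the list of blank SNPs to compare with the next batch. A jump into the thousands would be a reason to ask the lab whether the chip version or cluster file had changed.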